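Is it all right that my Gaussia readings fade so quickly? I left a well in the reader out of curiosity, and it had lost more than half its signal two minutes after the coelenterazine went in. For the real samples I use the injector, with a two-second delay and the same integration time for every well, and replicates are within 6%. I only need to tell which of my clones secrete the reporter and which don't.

Yes, that's normal. Gaussia luciferase has flash kinetics, so losing over half the signal in two minutes is expected. Your injector and fixed timing catch every well at the same point in the decay, and replicates within 6% are more than good enough to sort your clones. Carry on as you are.

- Include medium from parental cells as your background, since serum makes coelenterazine glow a little. Real secretors should be far above it.
- Make the working substrate fresh, let it stand in the dark for 20 to 30 minutes, and prime the injector well.
- Retest any weak positive that sits beside a very bright well, leaving empty wells around it, because light can bleed across.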